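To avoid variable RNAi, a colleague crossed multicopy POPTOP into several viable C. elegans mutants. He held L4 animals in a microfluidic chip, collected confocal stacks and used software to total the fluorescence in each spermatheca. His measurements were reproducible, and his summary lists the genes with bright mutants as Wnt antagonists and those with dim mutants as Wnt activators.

Precise imaging cannot justify these labels, because the ambiguity lies in the reporter. At this stage and site, POPTOP may follow nuclear POP-1 upward, and disabling the activator LIT-1 makes it two to three times brighter.

He should confirm that response on his chip with a lit-1 mutant, since labs report differing outcomes. He should then quantify spermathecal nuclear GFP::POP-1 and count seam cells in each strain. A bright mutant with elevated POP-1 and under 16 seam cells per side may have lost an activator. Genes lacking both kinds of evidence should stay unassigned.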